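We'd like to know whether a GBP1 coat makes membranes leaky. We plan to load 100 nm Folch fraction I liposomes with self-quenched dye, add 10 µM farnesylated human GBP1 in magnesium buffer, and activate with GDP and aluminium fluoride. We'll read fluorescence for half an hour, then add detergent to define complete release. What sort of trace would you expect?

You're measuring a consequence of binding while taking the binding itself on trust. That is risky with any molecule that can stow its membrane anchor inside its own aggregates, because one that never arrives gives the same signal as one that arrives and does nothing.

I'd expect little release above background, and you might wrongly take that as evidence about the coat when your vesicles were mostly bare.

Beside Folch liposomes, activated GBP1 can go chiefly into free discs and stacks. An anionic surface isn't sufficient, and supplementing it with phosphatidylserine or PI(4,5)P2 fails. The basis of this selectivity is unknown, and not every lab finds the same, so establish coverage yourself.

Make the liposomes from brain polar lipid extract, or add 25% cholesterol to Folch and run polar extract alongside. In a matched preparation without the leakage dye, include 0.5% rhodamine-PE and use GBP1 with Alexa Fluor 488 near its C-terminus. Titrate until FRET plateaus, around 10 µM for 0.5 mg/ml polar extract, and confirm a fringe by negative stain. Then measure leakage at those same concentrations.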